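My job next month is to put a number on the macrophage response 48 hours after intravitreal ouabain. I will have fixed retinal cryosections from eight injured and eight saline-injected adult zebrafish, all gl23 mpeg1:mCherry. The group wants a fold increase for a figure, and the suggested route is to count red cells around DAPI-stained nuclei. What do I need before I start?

I need a definition of a cell that works in both groups. Red signal covers the leukocytes in control retina, but at this stage after ouabain the line can leave macrophage-like cells unlabelled. I would lose cells only from the top of my ratio and understate the increase. Nobody knows why they are dark, and the evidence is visual, so I have no correction factor to apply.

I'll therefore stain with rabbit anti-zebrafish L-plastin at 1:10,000 overnight, then a far-red secondary at 1:200 for an hour. Every inner retinal nucleus wrapped in L-plastin counts, red or not. Three or four non-adjacent sections per fish is a workable sample. Since the lesion alters thickness, I'll express counts per 100 µm along the base of the outer nuclear layer as well as per 1000 µm².

The price is that L-plastin includes other leukocytes. I'll keep spare sections for Mpx and H&E, label the figure as a fold increase in leukocytes, and claim macrophages only where morphology or mfap4 backs me up.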